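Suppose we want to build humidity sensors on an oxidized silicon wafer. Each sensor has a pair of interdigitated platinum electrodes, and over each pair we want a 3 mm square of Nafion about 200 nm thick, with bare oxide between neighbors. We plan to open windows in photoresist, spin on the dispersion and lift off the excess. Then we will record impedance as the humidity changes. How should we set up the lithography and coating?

Most of you would reach for the standard 1–2 µm resist. It is already several times thicker than the dry film, and a deeper window looks as though it would trap liquid and leave a rim. Yet very thick resist, about 15–20 µm, helps Nafion pattern and lift off properly. The evidence for that is anecdotal, but it is the choice I most want you to remember today.

We can only guess at the reason. Deep wells may isolate each pad as the solvent evaporates, or a thick layer may simply stand up better to the 2-propanol in the dispersion. You would choose the same resist either way.

So, first, coat the wafer with 15–20 µm of AZ 4620, then expose and develop your windows over the electrodes. Second, dilute the Nafion to 0.83% with 2-propanol. Third, as a starting point, spin it at 750–1000 rpm for 3–10 seconds. Fourth, cure at 120 °C for 20 minutes. Expect a film of about 60–420 nm. Fifth, put the wafer under the microscope and check that the resist pattern is intact. Sixth, strip the resist and look for complete, separate squares with clean gaps. Finally, confirm that the film has stayed attached and measure whether it is near the 200 nm we wanted.

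If squares tear or come away, examine a coated sample before stripping it. Does Nafion bridge the resist walls? If so, try depositing less, though that isn't a proven cure.

What if thick resist would take your cleanroom substantial development, or cost resolution you need? Then first run the same coating on test pieces with about 2, 7 and 15–20 µm of resist, ideally from one family. Inspect the resist after coating, and count torn, missing or bridged pads after liftoff. If the thin pattern dissolves, try a solvent-resistant resist. Go thinner if it does equally well, and stay thick if thick does better. But if AZ 4620 is easy to add, skip the comparison and make these sensors with 15–20 µm.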